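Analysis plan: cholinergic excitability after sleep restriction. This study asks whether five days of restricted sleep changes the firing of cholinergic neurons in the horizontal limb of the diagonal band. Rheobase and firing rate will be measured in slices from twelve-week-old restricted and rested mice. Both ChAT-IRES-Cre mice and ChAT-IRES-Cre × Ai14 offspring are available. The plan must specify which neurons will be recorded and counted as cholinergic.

We will use the Ai14 cross, provided ChAT immunostaining confirms its specificity in this nucleus at twelve weeks. Close to all cells labeled by such crosses are normally cholinergic, against roughly nine in ten or more with adult Cre-dependent virus, so surgery is unlikely to improve selection.

Fluorescence alone will not be accepted as proof. The reporter permanently marks Cre expression at any age, and specificity varies among laboratories and individual mice.

**Validation.** Before recording, we will stain sections from a few mice and calculate, within the recording region:

Specificity = cells positive for both ChAT and reporter ÷ all reporter-positive cells.

The acceptance threshold is 95%. Every experimental mouse will also be inspected, blind to treatment, and excluded if off-target expression is obvious. We will budget for losing about one in twenty.

**Fallback.** If the cross fails, both groups will switch to virus:

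1. We will obtain serotype 10 hSyn-DIO-mCherry at a few times 10^12 genome copies per ml.
2. A pilot injection will verify the atlas coordinates.
3. ChAT-IRES-Cre mice, including a few reserved for histology, and Cre-negative littermates will receive about 30 nl unilaterally at eight weeks.
4. After four weeks, the same staining threshold will apply. Fluorescence in Cre-negative tissue will require a lower titer or another batch.

**Recording and analysis.** Coronal slices of 250 µm will be cut in cold NMDG solution. Fluorescent neurons, away from any needle track, will be patched and filled with biocytin to confirm identity afterward. Groups will be compared with cells nested within mice.

**Extensions.** Any GABAergic arm will use adult virus in Vgat-IRES-Cre mice, validated by Vgat in situ hybridization, because crossing that driver to a reporter can also label most basal forebrain cholinergic neurons. Any viral chemogenetic arm will have virally labeled controls.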